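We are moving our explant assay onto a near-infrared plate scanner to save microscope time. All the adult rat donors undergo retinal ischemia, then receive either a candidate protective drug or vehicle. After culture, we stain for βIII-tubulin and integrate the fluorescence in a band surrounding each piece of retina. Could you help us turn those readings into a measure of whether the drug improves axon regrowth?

You will still need the microscope. Ischemia boosts the outward migration of astrocytes and Müller cells, and your scanner pools the βIII-tubulin in some of them with that in axons. A drug that merely alters this migration could seem to alter regrowth.

Counterstain for GFAP and image around each explant at single-fiber resolution. Using coded wells, count the thin, tubulin-positive fibers without GFAP that pass a perimeter 200 µm out, resolving overlaps confocally. Compare drug and vehicle using animal averages. Rely on scanner totals only if co-staining shows negligible glial signal in both arms.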